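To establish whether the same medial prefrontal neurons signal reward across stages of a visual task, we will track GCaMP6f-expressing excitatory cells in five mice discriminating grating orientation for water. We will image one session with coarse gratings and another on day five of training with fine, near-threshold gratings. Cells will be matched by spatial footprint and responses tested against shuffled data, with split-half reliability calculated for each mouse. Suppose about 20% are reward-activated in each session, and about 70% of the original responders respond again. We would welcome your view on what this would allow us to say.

I first ask what footprint matching relies on. It works best with distinct cell bodies in mechanically stable tissue, as in superficial cortex under a window. Medial prefrontal imaging usually needs a lens or prism, and neighbouring footprints can overlap, but an anchored implant normally holds the field well over days. Mismatches would mostly pull recurrence towards chance. To manufacture 70%, shared background would have to dominate many traces, which seems unlikely with only a fifth of cells responding.

Response testing also assumes an isolated, repeated event. Near-threshold gratings yield fewer rewards, but a two-choice task should still reward over half the trials, and split-half reliability will expose noisy estimates. Licking does accompany water, which limits what I can call the signal without undermining its persistence.

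If responders were drawn afresh, I would expect about 20% to respond again. Your 70% is 3.5 times that, or 14% of tracked cells responding twice against 4% by chance. Provided this holds across mice, you can say that a largely stable population responds to reward delivery and consumption across these two stages. I would not call the remaining 30% true turnover unless it exceeds the within-session disagreement, nor claim that these cells specifically encode value.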